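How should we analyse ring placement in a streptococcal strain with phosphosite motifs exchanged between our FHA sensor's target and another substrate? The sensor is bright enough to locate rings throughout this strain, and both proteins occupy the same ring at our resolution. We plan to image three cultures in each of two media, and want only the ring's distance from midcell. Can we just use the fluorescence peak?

Moving a short motif between whole proteins always raises the question of whether the binder moved too. It may stay behind, probably because of other contacts or a richer supply of sites. An FHA sensor can remain on its original target after such an exchange, which misleads anyone who attributes its signal to the recipient.

That may well happen in your strain, but either protein marks the same position, and you have enough signal to find it. The identity of the recruiter cannot change your answer.

Go ahead and fit the peak along each cell's long axis. Divide its distance from midcell by cell length, summarise each culture, and compare the media with cultures as your replicates.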